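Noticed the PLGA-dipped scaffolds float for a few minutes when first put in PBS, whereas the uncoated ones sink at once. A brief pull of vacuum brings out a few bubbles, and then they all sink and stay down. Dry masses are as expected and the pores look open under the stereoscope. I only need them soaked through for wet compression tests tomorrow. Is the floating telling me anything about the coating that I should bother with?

No, that is normal. PLGA is more hydrophobic than the bare scaffold, so water enters slowly and trapped air holds the pieces up. With the expected masses, open pores and sinking after vacuum, there is no sign of a coating problem.

Give both groups the same vacuum treatment under PBS, about 5 to 10 minutes or until bubbling stops, and release it slowly. Then soak them for the same time, ideally overnight at 37 °C if that is your test condition. Skip ethanol prewetting, which can plasticize PLGA and alter the mechanics.

Keep each one submerged until you test it. If you want reassurance that they are saturated, a blotted wet mass that stays constant after a second vacuum pull is enough.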